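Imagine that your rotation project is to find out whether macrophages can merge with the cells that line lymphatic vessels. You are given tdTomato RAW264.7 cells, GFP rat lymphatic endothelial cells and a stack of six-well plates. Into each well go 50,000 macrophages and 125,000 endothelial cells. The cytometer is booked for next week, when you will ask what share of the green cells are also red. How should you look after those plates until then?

Your instinct is to feed them well, but in 10% serum hardly any will fuse. Give them 5% serum for one night to attach. Then wash three times and leave them for five days in low-glucose DMEM with 1% bovine serum albumin, without serum or growth factors. Something approaching a third of your live, single green cells may now be red too. Keep one well in 10% serum for contrast. And use the microscope, because a macrophage that eats a starved neighbor also carries both colors. True hybrids share their cytoplasm and hold multiple intact nuclei.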